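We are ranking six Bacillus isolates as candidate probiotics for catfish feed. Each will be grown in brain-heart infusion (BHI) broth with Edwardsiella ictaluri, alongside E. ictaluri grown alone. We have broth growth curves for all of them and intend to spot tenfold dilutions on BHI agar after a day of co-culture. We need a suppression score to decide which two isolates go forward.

The score follows from how a cell becomes a colony. If a culture holds N live cells per mL, a spot of v mL at dilution factor D gives, on average,

colonies = pNv/D,

where p is the probability that a cell forms a colony. The estimate, CFU/mL = mean colonies × D/v, therefore measures pN. Scoring suppression as log10(control count/co-culture count) gives

measured score = true score + log10(p in control/p in co-culture).

The score is right only when recovery is equal. On plain BHI agar, however, E. ictaluri can grow as patches instead of separate colonies, probably because crowded cells jointly remove peroxide that stops lone cells. A catalase-positive Bacillus could also protect its neighbours. That would make the last term negative and a good inhibitor look weak. Putting catalase in every counting plate restores isolated colonies.

1. Cool autoclaved BHI agar to 45–50 °C so that the enzyme survives.
2. Add fresh, filter-sterilized bovine liver catalase to 100 U/mL. A litre needs 100,000 U, so divide that by the lot's U/mg to get milligrams.
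3. Mix gently, pour promptly, and store cold and dark.
4. Plate each species alone to confirm that you can distinguish them. If selection is needed, include catalase and measure recovery against nonselective catalase agar, since plain BHI may itself fail.
5. Spot dilutions from at least three cultures per condition on one batch.
6. Incubate at 30 °C, inspect the next morning and at 48 hours, and count separate colonies once numbers stabilize.
7. Subtract each co-culture's mean log10 CFU/mL from the control's, and rank the differences.

The remedy rests on experience with one strain, and neither the mechanism nor other doses were tested. First spot your pure culture with and without catalase. If p is independent of crowding, counts will fall about tenfold per step.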